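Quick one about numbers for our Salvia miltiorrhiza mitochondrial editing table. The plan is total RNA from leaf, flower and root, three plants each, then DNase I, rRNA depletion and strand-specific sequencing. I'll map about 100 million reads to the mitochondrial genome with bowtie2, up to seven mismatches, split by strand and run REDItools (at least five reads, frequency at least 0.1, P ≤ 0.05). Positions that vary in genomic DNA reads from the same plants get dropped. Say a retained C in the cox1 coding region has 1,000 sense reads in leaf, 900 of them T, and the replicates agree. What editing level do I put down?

Put down 90%, or 0.90, for C-to-U editing at that site in leaf.

The editing level is the number of edited reads divided by the edited plus unedited reads, so it is 900/1,000, assuming the other 100 are C. The site comfortably clears your depth and frequency thresholds, and 900 T calls are far beyond sequencing error. Read sampling gives a 95% interval of roughly 88 to 92%.

Could the T reads come from a nuclear copy of cox1 that aligns to the mitochondrial reference? To explain this result, that copy would have to carry T at this exact position and produce about nine times as much RNA as the real gene. Nuclear insertions of mitochondrial DNA are usually silent or barely transcribed, whereas cox1 is an abundant mitochondrial transcript, so any contribution should be too small to move your figure appreciably. Your genomic DNA filter also deals with a true mitochondrial polymorphism, and strand-specific reads confirm that the change is C to U on the sense transcript.

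In the table, give the position, gene, tissue, counts and any codon change alongside the level. If the 1,000 reads are summed over the three plants, add the individual percentages or their mean and standard deviation. The entry can read "cox1, C-to-U, leaf, 90% (900/1,000 reads)".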